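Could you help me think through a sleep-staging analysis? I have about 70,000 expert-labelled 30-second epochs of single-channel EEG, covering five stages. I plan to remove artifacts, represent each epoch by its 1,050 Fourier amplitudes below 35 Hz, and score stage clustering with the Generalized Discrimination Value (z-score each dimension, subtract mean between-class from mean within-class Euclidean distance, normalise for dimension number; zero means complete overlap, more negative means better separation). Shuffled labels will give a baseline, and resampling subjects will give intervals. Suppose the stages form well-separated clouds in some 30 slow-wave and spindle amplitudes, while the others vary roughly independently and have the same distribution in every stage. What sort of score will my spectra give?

I'll follow one deep-sleep epoch through the analysis. It arrives with large slow waves that clearly mark its stage, and it keeps them through artifact removal, provided my amplitude threshold doesn't reject them. Then z-scoring gives each of its 30 informative amplitudes the same variance as each of its 1,020 uninformative ones. When it is finally compared with another epoch, nearly all the distance between them comes from those 1,020, whatever the other epoch's stage.

I might hope that this background cancels when I subtract between-class from within-class distance. But Euclidean distance adds squared differences before taking the root, so a large shared background also shrinks the gap that remains. Is that enough to matter?

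Suppose, roughly, that the five stages are equally common and explain 90% of the variance in each informative amplitude. Those 30 dimensions contribute a squared distance of about 6 within stages and 74 between them. Alone, they give distances of about 2.4 and 8.6, and dividing the difference by the square root of 30 gives about −1.1. The other dimensions add about 2,040 to both squared distances, so my epoch now sits about 45.2 from its own kind and 46.0 from the rest. Dividing that gap by the square root of 1,050 gives about −0.02, a roughly fiftyfold dilution. With 70,000 epochs, this could still clearly beat shuffled labels, but neither shuffling nor resampling restores its size.

So I expect a score only just below zero, roughly −0.02, or −0.01 with the customary halving of z-scores, despite the well-separated stages. I would not read that as overlap. I would also score predefined slow-wave and spindle bands, or features selected in separate subjects, and check separation with a classifier tested on held-out people.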